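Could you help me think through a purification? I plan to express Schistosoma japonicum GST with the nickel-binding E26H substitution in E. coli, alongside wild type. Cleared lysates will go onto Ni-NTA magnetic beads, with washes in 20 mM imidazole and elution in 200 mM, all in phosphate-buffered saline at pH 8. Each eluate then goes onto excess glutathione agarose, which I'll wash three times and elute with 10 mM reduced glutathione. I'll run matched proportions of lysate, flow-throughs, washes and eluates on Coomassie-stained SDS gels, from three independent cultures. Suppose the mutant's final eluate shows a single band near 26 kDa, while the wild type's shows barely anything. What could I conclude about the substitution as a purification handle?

The two steps ask different questions. Nickel selects for metal binding, and glutathione agarose selects for folded GST. Wild type should bind glutathione well, so its near absence at the end points to a failure to stay on nickel. Your gels will show this directly if it is abundant in the cleared lysate and leaves in the nickel flow-through and washes.

The eluates do carry 200 mM imidazole onto the second resin, but imidazole is not an effective competitor for the glutathione site, and pH 8 suits binding. Both proteins also arrive in the same buffer, and the mutant's recovery shows that capture works in it. You don't need a buffer exchange.

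With that pattern in all three cultures, you could conclude that E26H is a working nickel purification handle. It holds GST on Ni-NTA through 20 mM imidazole washes, releases it at 200 mM and preserves glutathione binding, allowing a two-step purification to a single Coomassie band without a polyhistidine tag.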